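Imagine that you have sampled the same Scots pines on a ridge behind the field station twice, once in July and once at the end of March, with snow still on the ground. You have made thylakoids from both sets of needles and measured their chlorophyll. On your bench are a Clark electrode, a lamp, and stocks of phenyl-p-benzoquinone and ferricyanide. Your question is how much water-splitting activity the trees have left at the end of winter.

Before you touch the lamp, ask what the electrode sees. It sees oxygen made minus oxygen used, and pine thylakoids use oxygen in the light, acceptors or no acceptors. In air, your July trace may climb for half a minute and then sag. Your March trace may actually fall, and you would declare working photosystems dead. Could you subtract the dark rate? No, because this consumption starts with the light.

What you can do is starve it. With buffer and acceptors in the closed chamber, bubble nitrogen until you read zero. Add your thylakoids in the dark. Now, here is the step people forget: you have just let oxygen back in, so carry on bubbling, for ten seconds or so, until you read zero again. Turn off the gas, seal without bubbles, and light the sample straight away for one minute.

Do exactly the same for both months. Take the early slope per unit of chlorophyll, and call it a net rate, because fresh oxygen can be consumed too. Expect a real winter decline, but a smaller one than air would suggest.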